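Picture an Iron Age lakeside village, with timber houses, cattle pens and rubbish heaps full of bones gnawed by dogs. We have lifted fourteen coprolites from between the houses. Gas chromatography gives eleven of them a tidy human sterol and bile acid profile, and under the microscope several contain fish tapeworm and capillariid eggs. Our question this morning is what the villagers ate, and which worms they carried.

Before answering, we have to know whose droppings these are, and those gnawed bones give us a second candidate. A coprolite can look entirely human in its lipids and still be full of dog DNA. Count it, and you may hand the villagers a dog's dinner and a dog's worms. Perhaps shared food or eating human faeces explains the mismatch. We don't know the cause or the frequency, so we check our own material.

Which specimens do we check? All eleven. Start with those containing bone or capillariid eggs, but please carry on through the unremarkable ones. That decision matters more than any bench detail.

Take about 0.25 g from the interior. Bead beat for 15 minutes, then digest overnight with proteinase K at 35°C. To remove inhibitors, centrifuge in binding buffer at 4°C for 6–24 hours, until clear. Purify on silica, build a library and shotgun sequence roughly 2–4 million reads.

Keep reads of at least 24 bases, remove duplicates, and assign them by lowest common ancestor against a broad database containing dog, human and livestock. Now divide dog reads by dog plus human reads, and report both counts. I can't give you a validated threshold. You need blanks, surrounding sediment and securely attributed coprolites for comparison.

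Next, check that each host's reads are short and carry terminal C-to-T damage. Ask whether someone ate dog, or whether the DNA arrived later. The gut microbiome can help here.

If lipids and authenticated DNA agree, name the producer. If dog DNA dominates, report the conflict, say "possibly canine" and drop the specimen from your human totals. If the DNA fails, say "human-like lipid profile, producer unconfirmed."

Finally, keep your egg identifications, because shallow sequencing readily misses parasites. And remember that even in a confirmed human, capillariid eggs may simply have passed through with a meal.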